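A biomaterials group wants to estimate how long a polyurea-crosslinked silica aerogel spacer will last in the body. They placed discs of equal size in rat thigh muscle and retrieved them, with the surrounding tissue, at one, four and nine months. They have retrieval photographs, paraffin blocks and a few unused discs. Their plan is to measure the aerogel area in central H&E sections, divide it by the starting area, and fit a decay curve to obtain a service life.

Start from how aerogel comes to appear on a slide. It must persist in the animal, survive cutting and transfer, and stay attached during staining. For comparable section planes, ignoring shrinkage:

Observed area = starting area × B × C × S

Here B, C and S are the fractions surviving those three stages. Service life depends on B, but the planned ratio measures B × C × S. It estimates B only when C and S are both near one.

This aerogel tolerates paraffin processing and sectioning, so careful cutting can keep C high. However, it readily detaches early in staining from poly-L-lysine, silane and Superfrost slides. S can then approach zero, making an intact disc look fully resorbed. Egg albumin-coated glass can retain it through H&E and coverslipping. The procedure follows from these terms.

1. Protect S first by requesting egg albumin-coated glass explicitly. Polymethylmethacrylate embedding with plastic slides also retains the implant, but impairs light microscopy.
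2. Check B independently by recording each disc's presence, size and condition from the retrieval photographs.
3. Protect C by cutting spare 5 µm sections, since the hard disc may take several attempts to slice uniformly.
4. Separate C from S by inspecting a trial section and a section of unused aerogel before dewaxing and after coverslipping. Absence at the first check suggests cutting or transfer loss, while loss between checks means failed adhesion. Evidence for albumin is limited, so do this before staining the batch.
5. Tell the scorer the coating and supply the unused control, because stain uptake, striations and dark patches can occur without implantation.
6. Recut any blocks that gave gaps onto albumin. Where that is impossible, score the surrounding tissue and mark the implant area and disrupted interface as not assessable.

Fit the curve only to assessable sections. A gap alone leaves B unknown, and entering it as zero would falsely shorten the predicted life.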